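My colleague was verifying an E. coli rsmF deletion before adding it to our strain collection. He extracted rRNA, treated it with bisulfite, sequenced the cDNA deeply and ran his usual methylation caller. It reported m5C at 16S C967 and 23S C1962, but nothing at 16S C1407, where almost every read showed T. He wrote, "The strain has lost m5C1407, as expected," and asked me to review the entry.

His conclusion is sound. A missing m5C call deserves suspicion when the assay cannot see that position in wild type. This is normally the case for all three E. coli m5C sites when ELIGOS infers modifications from RNA002 nanopore errors. Not every laboratory finds the same blind spots, so anyone using that workflow should test it on their own wild type.

He used bisulfite, however. It converts unmodified cytosine to uracil, which is read as T, while m5C resists conversion and is read as C. The T reads at 1407 are therefore positive evidence of an unmethylated base. The entry needs only the routine review for a bisulfite result.

First, confirm that the reads were aligned with software that allows C-to-T conversion, that low-quality bases were removed, and that the coordinates follow standard 16S numbering.

Second, calculate conversion efficiency from cytosines known to be unmodified. It should be close to complete. Incomplete conversion would create false methylation calls, so it could not explain the absence seen here.

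Third, calculate the retained fraction at each target as C reads divided by the sum of C and T reads. Record the depth beside it, and compare the value at 1407 with the background retention at ordinary cytosines. A value at background supports loss, whereas one clearly above it would call for the word "reduced".

Fourth, use C967 and C1962 as internal positive controls. Both were called, which shows that m5C survived the treatment and that the software recognised it.

Finally, match the site to the genotype. RsmF methylates C1407, while RsmB and RlmI make the other two sites, so this is the pattern the deletion predicts. The usual PCR record for the deletion should accompany the entry.

I would approve his statement with those routine figures attached and add the strain to the collection.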